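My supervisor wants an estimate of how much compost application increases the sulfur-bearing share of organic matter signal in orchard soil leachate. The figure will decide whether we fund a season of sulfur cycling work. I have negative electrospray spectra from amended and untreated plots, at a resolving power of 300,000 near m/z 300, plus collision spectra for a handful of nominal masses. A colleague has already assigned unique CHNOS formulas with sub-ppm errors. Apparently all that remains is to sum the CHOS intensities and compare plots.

A quick sum could credit sulfur with signal from ions containing phosphorus, chlorine or fluorine. Compositions within about 1 mDa merge here, even in symmetrical peaks. If compost supplies such ions, I could mistake them for sulfur enrichment, and a subformula filter would delete the warning signs.

The formulas therefore need auditing first. I will recalibrate the collision spectra on CO₂ and H₂O losses, keeping unassigned peaks. For each singly charged pair in a window, I will take measured precursor minus product mass and search a broad negative-mode loss list, with P, Cl and F included, starting at ±0.2 mDa. Then I will separate matches that fit each formula from those that contradict it.

Sulfur losses should fall mostly on CHOS precursors. Where foreign-element losses recur, exceed decoy matches and survive tolerance changes, I will widen the assignment and seek isotopologue or higher-resolution confirmation.

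I will present the plot comparison with and without flagged peaks. That only tests sensitivity, since matches cannot apportion a peak's intensity. Unfragmented masses remain unchecked, and the general extent of hidden signal is unknown.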